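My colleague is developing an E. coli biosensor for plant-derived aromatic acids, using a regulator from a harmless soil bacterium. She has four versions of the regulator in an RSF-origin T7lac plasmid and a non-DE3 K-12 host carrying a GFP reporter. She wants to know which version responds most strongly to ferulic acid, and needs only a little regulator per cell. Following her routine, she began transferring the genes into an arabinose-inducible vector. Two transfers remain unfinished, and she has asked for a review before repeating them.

The transfers may be unnecessary, and she should find out before spending more time on them. She set the original plasmids aside because the host has no T7 polymerase. However, a high-copy T7lac construct can still yield enough regulator for a reporter assay in such a host, in amounts that rise with IPTG. Transcription by the host polymerase through the LacI-controlled operator could explain this, although that has not been tested.

I recommend that she introduce the four original plasmids into the sensor strain, alongside an insert-free control. She should concentrate her induction series at the bottom, with 0, 3, 5, 10 and 15 µM IPTG, then add 100 and 1000 µM to see how high expression goes. A single purification-strength dose would skip the range most likely to be useful.

Next, she should take cells at one density, say OD600 0.6, and immunoblot all four versions through their shared tag, correcting for total protein. The doses must come from these bands. GFP cannot guide the choice, because it reflects both how much regulator is present and how well it works. Each version gets whichever dose brings it level with the others. Changes near the start of a gene can sharply lower expression, and any version that cannot be brought level should be compared only with those of similar abundance.

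She can then read fluorescence with and without ferulic acid, including the insert-free control at every IPTG concentration used. Simply omitting IPTG will not provide regulator-free cells.

There is little evidence on how well this carries over between proteins, and none of these doses is guaranteed for a foreign regulator. A blot also says nothing about uniformity between cells. If bands are absent or do not strengthen with IPTG, she should finish the transfers. If the final sensor needs the regulator fully off, it calls for a tightly controlled low-copy or chromosomal construct.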